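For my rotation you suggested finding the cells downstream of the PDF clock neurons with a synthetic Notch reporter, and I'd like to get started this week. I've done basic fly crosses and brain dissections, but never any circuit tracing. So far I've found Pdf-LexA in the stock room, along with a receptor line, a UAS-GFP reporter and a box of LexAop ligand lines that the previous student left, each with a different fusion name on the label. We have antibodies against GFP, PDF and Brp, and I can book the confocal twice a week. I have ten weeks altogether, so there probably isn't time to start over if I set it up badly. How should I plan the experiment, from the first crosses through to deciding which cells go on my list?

Start several ligand crosses in parallel this week, with their controls, so that one poor ligand cannot cost you the rotation. First check the genotypes against the previous student's records: the receptor should be pan-neuronal and release GAL4. Prioritize the synaptobrevin (nSyb) and syndecan fusions, and run both, though nSyb may be more consistent in clock neurons. Neurexin, syntaxin, Dpr10 and DIP-gamma fusions can label non-partners even when they overlap well with Brp, probably because some ligand remains outside synapses. Results differ between labs, so check your lines as described below. An untargeted ligand reports general contact, so it is useful mainly as a positive control.

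You need four transgenes in one fly, so look for stocks that already combine them. Otherwise, spend weeks one to four building Pdf-LexA with each ligand, and receptor with reporter, checking chromosomes and balancers before you begin. Each generation takes about ten days at 25 degrees. Use eight to ten virgins per vial, flip every three days, and practice staining on spare flies meanwhile.

Make the final crosses by week five, including controls without Pdf-LexA and without ligand. The latter matters most, because these receptors can have reproducible background. Dissect ten to fifteen brains per genotype at about a week old, always in the early morning, since PDF terminals remodel daily. Fix for 20 to 30 minutes in 4% paraformaldehyde and stain for GFP, PDF and Brp. Check antibody hosts first, as the common PDF and Brp monoclonals are both mouse.

Image in weeks seven and eight with identical settings, covering the dorsal terminals and accessory medulla. Dorsal clock neurons are plausible targets, while GFP in PDF cells themselves may be self-activation, particularly with syndecan. If labeling is faint, age spare siblings another week. Keep the last two weeks for scoring and a repeat from your flipped vials.

Score blind, with criteria fixed beforehand. To check specificity, pick recognizable neighbors that receive no PDF cell synapses in the connectome, and distrust any ligand that labels them above control levels. I would list cells that appear in at least half the brains, are essentially absent from controls, and have processes meeting PDF terminals. Keep rarer cells on a second list, report frequencies for each ligand, and compare both lists with FlyWire or the hemibrain. These are candidate contacts, and cells responding only to diffusing PDF will be missed.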